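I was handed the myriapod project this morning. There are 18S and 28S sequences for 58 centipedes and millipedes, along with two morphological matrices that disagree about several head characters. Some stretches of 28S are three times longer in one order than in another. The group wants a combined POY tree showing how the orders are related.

I should pin down every position that secondary structure can justify and let POY align only the remainder. Feeding it whole fragments is tempting, but then either head interpretation could drag nucleotides into agreement with itself. Equal costs wouldn't protect me, and I would miss the conflict.

So I'll work from templates, within orders first and then between them, checking stems for compensatory changes. Secure columns keep their gaps and go in prealigned, with gaps as a fifth state. Each unstable loop or slipped stem gets a fragment to itself. Variable stem tips stay with their terminal loops, since bases can pass between them.

What about those long stretches? If they occupy different helices, I mustn't let them align together. I'll score each helix's presence once and drop bases from novel helices with no counterpart.

I'll search with all costs and weights at one, once per matrix, and compare against a molecules-only tree. Lost molecular clades accompanied by shifting implied alignments would worry me. The evidence for this strategy is narrow and concerns stability, so agreement won't prove I'm right.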